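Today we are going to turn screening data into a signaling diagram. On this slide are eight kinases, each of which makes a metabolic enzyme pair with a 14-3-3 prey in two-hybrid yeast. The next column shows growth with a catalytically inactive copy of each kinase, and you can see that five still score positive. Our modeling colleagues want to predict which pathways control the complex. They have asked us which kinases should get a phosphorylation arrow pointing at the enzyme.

If you drew three arrows and labeled the other five as scaffolds, your model could be missing entire inputs. Imagine a kinase that grips both partners while also adding a phosphate to one. Disable its active site, and the grip may still keep the yeast growing. You have learned that growth can occur without catalysis, and the phosphate remains an open question. Give those five a question mark.

To earn an arrow, any of the eight must first repeat and show dependence on the prey. Next, set up mammalian cultures containing the enzyme with working kinase, inactive kinase or vector alone, checking that expression is similar. Ask how much phosphoprotein stain the immunoprecipitated enzyme carries per unit of total protein. Ask also what fraction of the input enzyme sticks to 14-3-3 beads. When the working kinase beats both controls on both counts, beyond replicate noise, draw the arrow, whichever yeast group it came from.

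Keep it dashed until purified proteins show that the action is direct. Tell the modelers that missing arrows mean "not detected", because this stain can overlook a single site.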